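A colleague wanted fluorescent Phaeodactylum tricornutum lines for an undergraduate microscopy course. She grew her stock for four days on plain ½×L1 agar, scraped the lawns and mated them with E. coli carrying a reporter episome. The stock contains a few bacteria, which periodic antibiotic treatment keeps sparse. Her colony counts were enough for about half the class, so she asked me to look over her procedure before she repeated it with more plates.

The detail that stands out is that her growth agar contained no LB. She should grow the lawns for four days on ½×L1 agar with 5% LB, which is 50 mL per litre. She can expect about twice the harvest, and about twice the exconjugants from any given number of diatoms. Extra plain plates would only supply more of the less receptive cells. Her sparse bacteria are no reason to withhold LB, though she should check microscopically for overgrowth. The evidence rests on one strain, so a plain-agar control mated at equal cell density is worthwhile.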